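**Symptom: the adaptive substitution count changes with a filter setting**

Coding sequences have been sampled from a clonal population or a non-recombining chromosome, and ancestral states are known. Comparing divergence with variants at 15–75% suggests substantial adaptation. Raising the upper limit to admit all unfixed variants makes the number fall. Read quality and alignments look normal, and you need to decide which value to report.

**Likely cause:** Sweeps pull weakly deleterious mutations towards fixation. Excluding common variants hides these hitchhikers, making the larger value too high. Alternatively, rival beneficial mutations linger above 75% and depress the smaller value.

**Test:** Divide derived variants at 15% and 75% into low, medium and high groups. Let p(i) count variants present in i sequences, either non-synonymous (A) or synonymous (S). Within groups, R = ΣpA/(ΣpS + 1), and W averages i × p(i), zeros included. Resample complete sequences to put intervals on:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all)

**Remedy:** Calculate a = kA − kS × R(window), where k is divergence.

| Finding | Action |
|---|---|
| D1 is clearly positive, and the 15–75% estimate is positive. | Hitchhiking is likely. Include all unfixed variants at or above 15%. |
| D1 is near zero, D2 negative and D3 positive. | Clonal interference dominates. Retain 15–75%. |
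| D2 is strongly negative and D3 ≤ 0, whatever D1 shows. | Background selection can lower both values heavily. Consider asymptotic McDonald–Kreitman extrapolation. |

**Caution:** These criteria rest on constant-size simulations, so publish both values and their counts.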